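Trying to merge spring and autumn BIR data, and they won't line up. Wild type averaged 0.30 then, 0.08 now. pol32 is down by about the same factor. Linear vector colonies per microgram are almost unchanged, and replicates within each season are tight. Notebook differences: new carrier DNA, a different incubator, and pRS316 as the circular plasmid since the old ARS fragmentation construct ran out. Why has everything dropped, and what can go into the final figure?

The switch to pRS316 is almost certainly responsible. Your linear yield hasn't changed, so the ratio must have fallen because the circular yield rose, by about 3.75-fold. That would shift wild type and pol32 equally, with no change in BIR.

- Most likely, pRS316 simply gives more colonies per microgram, as a plain CEN/ARS plasmid can even in wild type. It is only about 4.9 kb, so you add more molecules, and it may establish more efficiently without the old construct's telomere seed.
- One circular stock may also be misquantified or degraded, so check both by fluorometer and gel if any old material survives.
- The carrier and incubator are unlikely causes, since they should affect the linear counts too.

Confirm this first from the raw circular counts. Then, if you can, recover the old construct from a glycerol stock or by rinsing the empty tube and transforming E. coli. Run both circles and the linear vector on the same cells, using three cultures each of wild type and pol32. A similar difference between circles in both strains confirms that either is a fair control for this comparison.

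For the figure, keep absolute ratios separate by season. Since wild type and pol32 shifted alike, you can divide each ratio by the wild type from the same experiment and pool those relative values, marking seasons with different symbols and naming both controls in the legend. Do statistics on log ratios with experiment as a block. Repeat any mutant tested with only one circle before comparing it across seasons, because the difference between circles can depend on genotype. In pif1-m2, for example, a seed-bearing circle can fail altogether, so stay with pRS316 from here on.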